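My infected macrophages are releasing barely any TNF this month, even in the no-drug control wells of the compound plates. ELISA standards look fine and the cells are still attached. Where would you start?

I'd start by giving uninfected cells 100 ng/mL of a trusted LPS for four to six hours, alongside your usual infection, with and without vehicle. Attached cells can still be unresponsive, and this separates a cell problem from an infection problem in a day.

- If LPS also fails, suspect the cells or medium, which is my first bet for a month-long change. Thaw an early passage, test for mycoplasma, and compare old and new serum lots, since endotoxin contamination can make cells tolerant. For differentiated cells, try fresh PMA or M-CSF.
- If LPS works but infection doesn't, plate the inoculum and cell lysates to check the actual MOI and uptake. Restreak from frozen stock, and make sure the infection medium is free of antibiotics.
- If only the vehicle wells or compound plates fail, use fresh DMSO at 0.1% or less, and move controls away from potent compounds to exclude carryover.

Run an old positive supernatant on the same ELISA, because good standards won't reveal a sample dilution or storage problem. Also check whether your harvest timing has changed. TNF comes early, so a wash or gentamicin medium change can discard much of it.

If that doesn't settle it, borrow responsive cells and medium from another lab and swap them in one at a time. Keep an LPS well on every future plate.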